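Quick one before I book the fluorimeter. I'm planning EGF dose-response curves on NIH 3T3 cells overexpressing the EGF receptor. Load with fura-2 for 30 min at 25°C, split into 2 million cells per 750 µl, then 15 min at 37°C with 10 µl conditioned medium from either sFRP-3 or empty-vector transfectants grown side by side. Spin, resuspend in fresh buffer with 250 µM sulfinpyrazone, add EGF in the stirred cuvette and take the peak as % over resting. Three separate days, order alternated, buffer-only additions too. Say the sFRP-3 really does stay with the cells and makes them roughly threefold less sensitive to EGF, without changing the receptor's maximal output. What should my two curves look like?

Follow a cell through the run. It takes up and de-esterifies fura-2 at 25°C, then warms up and meets conditioned medium diluted about 75-fold. Any serum factors or nucleotides could trigger a calcium transient, leaving it with a raised baseline or partly emptied stores, which would lower your percentage response. But the dose is small, the cell has 15 minutes and a wash in which to recover, and its control counterpart meets essentially the same mixture. To distort the comparison, the two media would have to differ substantially in a way that outlasts the wash, which is unlikely for side-by-side transfectants. Your resting ratios would also reveal a baseline shift.

While warm, the cell also exports some dye. The spin removes that, and sulfinpyrazone slows further leakage, so both groups should reach the cuvette with comparable, usable loading. On your assumption, the treated cell still carries its sFRP-3 when EGF arrives, and it peaks within roughly a minute or so. Buffer additions account for stirring and injection artefacts.

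You should therefore see two roughly parallel sigmoids against log EGF, rising from the same buffer-only level to the same plateau, with the sFRP-3 curve about half a log unit to the right and its EC50 about threefold higher. The gap will be largest at intermediate doses: with a Hill slope near one, a dose giving 50% of maximum in controls gives about 25% with sFRP-3. Extend the series to roughly 100 times the control EC50 so that both curves level off.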